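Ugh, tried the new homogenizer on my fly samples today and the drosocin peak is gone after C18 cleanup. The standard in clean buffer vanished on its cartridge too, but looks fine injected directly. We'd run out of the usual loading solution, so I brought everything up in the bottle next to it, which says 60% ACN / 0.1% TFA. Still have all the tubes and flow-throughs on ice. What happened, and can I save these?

The loading solution is almost certainly the cause, and your samples are very likely recoverable. At 60% acetonitrile you were loading in an elution solvent, so drosocin, which is quite polar, went straight through the C18. Your standard vanished without ever meeting the homogenizer, which points to the same thing. The peptide should be in the flow-throughs, with a little in the first washes.

Try the rescue on the standard first:

1. Pool its flow-through with the first wash. For a quick check, dry an aliquot, redissolve it in 0.1% TFA and inject it. Injecting much volume in 60% acetonitrile can distort the peak or send it into the void.

2. Remove the acetonitrile in a SpeedVac with little or no heat, going down to about a fifth of the volume, then top up with aqueous 0.1% TFA. Without a SpeedVac, dilute twentyfold with 0.1% TFA to reach 3% acetonitrile or less.

3. Check that the pH is around 2 to 3 and spin out any precipitate.

4. Wet a fresh cartridge with acetonitrile, equilibrate it with 0.1% TFA and load slowly, at about 1 ml per minute or less.

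5. Wash with 0.1% TFA, elute as usual (that 60% bottle will do nicely), then dry and redissolve in your starting mobile phase.

If the standard comes back, do the same for each fly sample, using low-binding tubes. Acidified extracts should be fine on ice today, but freeze them if the rescue has to wait until tomorrow. Keep every fraction and the original cartridges until you have seen the peaks.

The standard's recovery will give you a rough idea of what the extra handling cost, which matters if you are comparing these with earlier batches. Only if the standard returns and the fly peaks don't would I test the new homogenizer against the old method on a split batch.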